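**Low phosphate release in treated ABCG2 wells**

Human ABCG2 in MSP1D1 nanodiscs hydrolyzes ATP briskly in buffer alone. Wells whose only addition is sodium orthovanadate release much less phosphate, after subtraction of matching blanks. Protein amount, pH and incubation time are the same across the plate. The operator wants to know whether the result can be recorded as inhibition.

Flagging this drop as possible transport would create needless work. That concern applies to compounds that occupy the drug cavity, such as topotecan, which can be carried while cycling more slowly than the empty transporter does in nanodiscs. Here the only additive is vanadate, which traps ADP at the catalytic site and stops turnover directly. The ordinary reading is correct. Calculate percent inhibition as 100 × (1 − treated rate / untreated rate), using the blank-corrected rates, and record it with the vanadate concentration.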